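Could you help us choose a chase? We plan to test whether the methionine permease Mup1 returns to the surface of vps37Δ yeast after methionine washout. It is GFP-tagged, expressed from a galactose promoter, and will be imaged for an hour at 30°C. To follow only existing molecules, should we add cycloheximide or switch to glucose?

Your first option stops translation throughout the cell during the very journey you want to watch. A treatment that broad can change where old protein goes, as well as preventing new protein from appearing. If it holds Mup1 inside, you will wrongly decide that internalization is irreversible.

This does happen to another permease. Fur4 recycles efficiently in vps37Δ cells, but undetectably in 0.1 mg/ml cycloheximide. Nobody knows why, so for Mup1 it is only a suspicion.

Choose glucose. Start with about 90 minutes of galactose induction and 20 minutes of repression, then internalize the permease with methionine. At washout, split the culture and give cycloheximide to just one half. Image both at 3, 10, 30 and 60 minutes. Take your recycling measurement from the untreated half, and let the other tell you whether Mup1 shares the block.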